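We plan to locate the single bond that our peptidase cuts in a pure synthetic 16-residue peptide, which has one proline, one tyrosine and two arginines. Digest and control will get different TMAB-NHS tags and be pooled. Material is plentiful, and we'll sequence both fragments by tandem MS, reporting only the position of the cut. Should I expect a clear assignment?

You're putting the products through a reactive step before identifying them, and that can create species the original sample never held. In RNA end-tagging libraries, primer-derived byproducts can pass for real tags, possibly because the enzyme switches templates at the primer's end.

With TMAB-NHS, impurities can iodinate Tyr and His and cyanylate Cys, so your tyrosine may well be affected. That misleads when cleavage is inferred from intensity ratios, which is why such peptides, modified or not, are normally excluded from quantification.

Your answer, however, depends on where the fragments end. Iodination changes a side chain without moving either end, and a somewhat smaller peak still has the same sequence. Go ahead as planned. Expect two complementary fragments carrying the digest's tag, and assign the cut to their junction.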